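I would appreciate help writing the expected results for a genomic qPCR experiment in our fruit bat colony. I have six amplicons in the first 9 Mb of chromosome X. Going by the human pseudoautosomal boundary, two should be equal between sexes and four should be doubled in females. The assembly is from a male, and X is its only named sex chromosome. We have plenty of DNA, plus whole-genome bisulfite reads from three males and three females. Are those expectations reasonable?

Add a third possibility, which is that females give no product. An assembly from a male can carry megabases of Y within its X or autosomes, and a human boundary cannot reveal that. Your bisulfite reads can, and roughly 12–18-fold coverage should be enough.

1. Scale each bat's depth to its own autosomal depth. Work from unfiltered coverage, including zeros. A methylation table restricted to sites covered in both sexes has already lost the evidence.

2. Plot the sexes separately along all chromosomes, enlarging windows until the autosomal ratio is steady. This local view matters most, since the X can look normal overall while your amplicons lie in Y sequence. Use one mean per unplaced contig, omitting those with 40 or fewer CpG cytosines.

3. Compute S = 1 − (mean female depth / mean male depth). Provisionally, values below −0.5 are X-specific, and those from −0.5 to 0.5 are pseudoautosomal or autosomal. Values above about 0.7 suggest Y, strongly so above 0.95. Tune these thresholds to the histogram and leave the gaps unclassified.

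4. Check that each candidate has reads in all three males and far fewer in all three females. Any expression should be confined to males. Find Sry by homology as a positive control. A quarter or more of Y fragments can miss the 0.7 threshold, so a lower score does not clear an amplicon.

5. Confirm candidates by PCR on both sexes, looking for a male-only band. Depth cannot tell you whether your primers also bind an X counterpart.

6. Drop Y blocks from your X comparison and rewrite the expectations. After normalisation, X-specific targets should appear one cycle earlier in females, and pseudoautosomal targets should match. A single-copy Y target should be absent in females and, at ideal efficiency, trail a two-copy reference by one cycle in males.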